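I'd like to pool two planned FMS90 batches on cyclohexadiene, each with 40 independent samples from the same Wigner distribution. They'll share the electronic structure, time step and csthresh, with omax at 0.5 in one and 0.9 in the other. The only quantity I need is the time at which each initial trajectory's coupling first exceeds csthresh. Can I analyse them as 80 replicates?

Mixing those settings would normally give me pause, because omax controls two opposed tests. It is the minimum parent-child overlap at spawning and the maximum overlap with existing functions after back-propagation. At 0.9, useful children can fail the first test and decay can slow, so lifetimes call for about 0.4 to 0.6.

For that to bias a measurement, though, the measurement must depend on which children are accepted. Your clock stops when spawning mode first begins, before either overlap test is applied. The 0.9 batch may well lose spawns afterwards, but that can't change a crossing that has already happened.

Go ahead and pool all 80. Extract each first-crossing time and calculate the distribution and its uncertainty as you would for any single ensemble.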